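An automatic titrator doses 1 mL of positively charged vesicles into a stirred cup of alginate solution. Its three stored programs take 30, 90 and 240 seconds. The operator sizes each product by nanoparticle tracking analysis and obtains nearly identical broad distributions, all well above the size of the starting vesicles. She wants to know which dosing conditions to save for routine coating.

Start with what the cup contains. Dosing volume V at rate Q takes T = V/Q. Suppose a vesicle needs time τ to mix in and turn negative. Only those dosed during the first τ enter a cup free of reversed vesicles. For T greater than τ, the fraction arriving among oppositely charged partners is therefore roughly

f = 1 − τ/T.

If τ is short, f approaches one for all three programs. Their distributions could thus match because all are similarly aggregated. The fraction falls substantially only as T approaches τ.

The informative test follows directly. Using vigorously stirred excess alginate, replicate a stored program, a four-second dose (250 µL/s) and one swift manual injection. Save the condition that consistently gives the smallest, narrowest distribution relative to the starting vesicles, and check for clusters by electron microscopy. Disregard rate only if the injection gains nothing either. This model is inferred and τ is unknown, so measurement must decide.

Should aggregates persist, vary alginate alone in both directions. Sparse coverage lets vesicles stick, yet extra polymer can also increase size.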